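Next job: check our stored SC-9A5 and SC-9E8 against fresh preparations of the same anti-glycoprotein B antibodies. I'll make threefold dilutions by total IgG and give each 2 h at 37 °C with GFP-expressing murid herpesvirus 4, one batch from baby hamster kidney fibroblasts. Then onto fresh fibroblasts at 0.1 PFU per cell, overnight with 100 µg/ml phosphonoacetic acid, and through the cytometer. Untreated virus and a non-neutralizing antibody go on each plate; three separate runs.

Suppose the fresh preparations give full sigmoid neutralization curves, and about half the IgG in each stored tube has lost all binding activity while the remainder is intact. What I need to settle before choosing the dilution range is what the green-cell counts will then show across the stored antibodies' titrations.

I start with what the dead IgG does. Since it cannot bind, it cannot compete for glycoprotein B, so each stored dilution behaves like fresh antibody at half the concentration. Phosphonoacetic acid prevents secondary spread, and at 0.1 PFU per cell the green counts should roughly track surviving infectivity.

Could glycans added by the hamster cells affect epitope exposure? They might alter absolute potency, but to spoil this comparison they would have to affect stored and fresh antibody differently. The intact molecules are identical and meet the same virus batch, and the full fresh curves show that the epitopes are accessible, so I can dismiss that.

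I therefore expect full, parallel sigmoids with the same upper and lower plateaus, shifted about twofold towards higher total IgG. Stored antibody will leave more green cells through the transition, but match fresh antibody at saturation and approach untreated virus at high dilution. Twofold is only about 0.6 of a threefold step, so I would compare fitted midpoints. I would keep the range that covers the fresh curves and add one threefold step at the concentrated end to secure the bottom plateau.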